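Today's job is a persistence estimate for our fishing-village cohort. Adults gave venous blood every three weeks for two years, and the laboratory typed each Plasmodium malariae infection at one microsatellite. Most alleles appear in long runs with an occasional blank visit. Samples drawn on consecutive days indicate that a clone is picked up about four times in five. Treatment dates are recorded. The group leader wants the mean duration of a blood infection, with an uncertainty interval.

What could a blank between two positives mean? With vivax, it could mean clearance followed by a relapse of the same genotype. Single-marker models overuse that explanation, fragmenting long infections and making relapses seem quick, so their durations should be read as probable minimums.

Our species is malariae, which has no known hypnozoite stage. Its late reappearances are attributed to persisting blood infection. I have no reason to include relapses, so the model cannot use them to fragment anything. Missed detection and fresh acquisition cover the blanks, and the standard model handles both.

I will estimate allele acquisition rates, detectability and a Weibull mean and shape, sampling the unseen start and end dates by MCMC. The detection prior will center on 0.8, and treatment and prophylaxis will enter on their recorded dates.

Poor detection or a very small shape can shorten estimates even without relapses. Our detection is good, and I will look at the shape during normal diagnostics. Then I will report the mean detectable duration and its interval in the ordinary way.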